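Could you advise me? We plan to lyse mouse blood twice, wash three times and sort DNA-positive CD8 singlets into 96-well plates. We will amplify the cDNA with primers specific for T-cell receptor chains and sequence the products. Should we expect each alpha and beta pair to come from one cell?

You are equating one detected event with one cell, which fails when neighbours are too close to resolve. In microscopy, a single fluorescent spot can likewise conceal several silica nanoparticles. Your DNA gate cannot see a red cell travelling beside a lymphocyte. That is probably why, in whole-transcriptome work, roughly 40% of passing wells can contain globin after a cleanup like yours, and need a per-well score and a covariate.

To mislead you, though, the companion must contribute something that you read. Red cells and reticulocytes supply no T-cell receptor transcripts, and your primers do not amplify globin. They may well land in your plates, but they cannot donate a false partner chain. Expect the pairs to represent single T cells as reliably as in any singlet sort, and call clonotypes as usual.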